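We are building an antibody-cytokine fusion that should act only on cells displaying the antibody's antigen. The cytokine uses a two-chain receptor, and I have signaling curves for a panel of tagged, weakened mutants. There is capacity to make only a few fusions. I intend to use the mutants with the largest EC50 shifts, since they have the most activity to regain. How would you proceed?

Choose by loss of binding to intact cells. An antibody can replace failed attachment, but a weak mutant that still attaches is already tethered and stands to gain little. Neither EC50 shifts nor single-chain affinities separate these cases.

Stain cells expressing the complete receptor with a dilution series of each unfused mutant and wild type, detect the tag, and subtract staining on receptor-negative cells. Keep poor binders that still signal at high concentrations. Support comes from limited IL-12 work, so test each finalist against a matched irrelevant-antibody fusion on cells with and without antigen.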